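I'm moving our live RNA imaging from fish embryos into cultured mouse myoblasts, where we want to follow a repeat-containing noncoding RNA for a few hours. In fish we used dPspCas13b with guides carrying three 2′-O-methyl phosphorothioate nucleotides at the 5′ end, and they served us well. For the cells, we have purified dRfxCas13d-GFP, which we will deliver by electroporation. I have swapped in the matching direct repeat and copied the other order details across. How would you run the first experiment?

Move the protected nucleotides to the 3′ end before ordering. Your fish design suited PspCas13b because its spacer is at the 5′ end. RfxCas13d guides run 5′-repeat-spacer-3′, so the copied order would modify the repeat that the protein must recognize and leave the free spacer end exposed.

Request a native repeat followed by the spacer, with 2′-O-methyl phosphorothioate on its last three nucleotides. Do not protect both ends as a precaution. A dye on the repeat can abolish dPspCas13b labeling, and although your smaller modification is not proven harmful there, the spacer end is where it is known to work. If you later want a dye, try it at the 3′ end too, and validate it separately.

Preassemble the complex and titrate it, since additional dRfxCas13d can improve labeling. This imaging advice comes from zebrafish, so test it in myoblasts beside unmodified and non-targeting guides. Count nuclear GFP puncta, ignore large nucleolar aggregates, and confirm by single-molecule FISH. A blank result with the unmodified guide alone would not rule out this protein.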